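## Unchanged two-hybrid colour can hide weakened binding

A resistance substitution in a membrane protein can stop an inhibitor from reaching its site of action while leaving their full-length bacterial two-hybrid signal visibly unchanged. Reading that colour as retained binding sends you after a hyperactive target, or one that tolerates bound inhibitor, when the inhibitor is not being recruited.

This happens with the *Bacillus subtilis* division inhibitor YneA and its target FtsW. The substitutions V204F and P206L, in one transmembrane helix of the target, each confer resistance to overexpressed inhibitor and remove its visible recruitment to the septum. Yet the full-length two-hybrid signal, already weak with wild type, looks no weaker.

These substitutions weaken the target's association with the inhibitor's transmembrane segment, an association the inhibitor needs to reach the septum and block division. Why the full-length assay misses this is unknown.

Be alert whenever the inhibitor is membrane-anchored, resistance maps to a transmembrane helix, and your evidence for retained binding is colour judged by eye, especially a weak colour.

## Retest with the localizing segment

Repeat the two-hybrid assay with only the part of the inhibitor that is sufficient for localization. Here, the transmembrane segment alone reveals the reduced interaction that the full-length protein misses.

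Find the segment by truncations or domain swaps, and choose it by localization, not toxicity. YneA's segment localizes only faintly and does not block division, yet it works as a probe. Test your segment against wild-type and resistant targets, with the full-length inhibitor and negative controls alongside under the same conditions.

Co-immunoprecipitating the segment with the target in the native organism is a workable confirmation, as is split GFP.

## Look for the inhibitor at the septum

Put each substitution at the native locus, then image fluorescently tagged inhibitor with an independent division marker in wild-type and resistant cells under identical induction. Blot to confirm that the fusion is intact and similarly abundant. Intact division rings with diffuse inhibitor then indicate failed recruitment, whatever the two-hybrid colour.

## Before proposing hyperactivation

The lost recruitment is established for this pair with the inhibitor overexpressed. Resistance need not carry over to natural induction, so test that directly if it matters: P206L gives no evident resistance when DNA damage from mitomycin C induces YneA. Whether other inhibitors show the same mismatch is uncertain, and activating mutations do cause resistance in other systems. For another pair, image first, then try the segment assay if a stable segment localizes by itself.

If recruitment persists, investigate activation or tolerance. If recruitment is lost and segment binding falls, attribute the resistance to impaired recruitment.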